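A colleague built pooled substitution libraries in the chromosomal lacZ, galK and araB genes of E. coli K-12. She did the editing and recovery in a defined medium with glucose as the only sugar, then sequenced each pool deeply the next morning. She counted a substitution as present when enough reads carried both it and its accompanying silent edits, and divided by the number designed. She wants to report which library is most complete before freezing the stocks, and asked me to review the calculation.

Her calculation is appropriate. Counting variants this soon becomes misleading when the gene is essential and presence is taken as proof that the protein works. Cells with a damaging edit can then linger after recovery and vanish at a rate that depends on the gene. Such libraries need further passaging, starting with about 15 generations, until losses have levelled off in all of them.

These cells, however, grew with glucose as their only sugar. The three genes serve in the use of lactose, galactose and arabinose, so even a completely inactive variant can keep dividing. There is no population of doomed cells waiting to drop out. More passages would cost time and risk losing rare variants by chance.

She should report the detected fractions as calculated, using the same read threshold and comparable depth per variant, with synonymous edit coverage alongside as the usual check on editing. She can then freeze the stocks. The figures describe library completeness, which is what she asked about, and say nothing about enzyme activity.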